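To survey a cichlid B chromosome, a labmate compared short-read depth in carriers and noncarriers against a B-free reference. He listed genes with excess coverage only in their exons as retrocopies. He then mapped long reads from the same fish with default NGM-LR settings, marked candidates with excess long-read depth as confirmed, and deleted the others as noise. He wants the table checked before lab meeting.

Both decisions could be backwards. Complete duplicates also give exon-only excess when their introns are too divergent for short reads to align, and default NGM-LR can miss real retrocopies. Reopen the confirmed genes and compare carriers with noncarriers. Extra long-read depth across exons and introns, with many more intronic variants, indicates a complete copy. Then restore the deleted candidates and separately realign their long reads, including clipped and unmapped ones, with splice-aware GMAP. Reads joining exons directly support a retrocopy. Where neither structure appears, the table should say only that the exons are amplified.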